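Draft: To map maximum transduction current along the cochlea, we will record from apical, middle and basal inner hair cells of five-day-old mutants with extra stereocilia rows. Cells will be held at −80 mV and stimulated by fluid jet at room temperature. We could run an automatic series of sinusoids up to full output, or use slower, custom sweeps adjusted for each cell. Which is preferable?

Comments: The automatic series relies on escalating force to activate all of an irregular structure. Such structures may fail before their least accessible parts respond, making every reading too small.

Here some rows probably receive too little stimulus, and stronger sinusoids can split the bundle before recruiting them. If this varies with position, your map could show a false gradient. Choose custom sweeps, and use an offset to look for the remainder, treating these settings as provisional.

1. Keep the amplitude below that which separates rows in pilots from each region.
2. Place a 100 ms step toward the tallest row between identical five-cycle, 50 Hz bursts.
3. Raise the step from a quarter of peak drive until the second response levels off, keeping the bundle intact.
4. Map the largest reproducible current alongside the second-to-first ratio. Values above one, absent without the step, suggest current missed by the sinusoid.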